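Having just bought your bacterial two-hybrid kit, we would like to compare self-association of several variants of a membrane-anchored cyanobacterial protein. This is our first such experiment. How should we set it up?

Start by getting wild-type self-association working, then compare the variants in that same arrangement. Both T18 and T25 must be in the cytoplasm, so check the predicted topology first. Use pKT25 and pUT18C for a cytoplasmic N terminus, or pKNT25 and pUT18, omitting your stop codon, for a cytoplasmic C terminus.

If your protein has one membrane helix and associates through a periplasmic domain needing no disulfides or cofactors, also test that whole domain in the cytoplasm, tagged at its N terminus without the anchor or a signal peptide. This can reveal defects in variants that stay blue at full length. It won't suit every protein, so confirm a strong wild-type signal first.

- Clone each variant into both vectors in a lacIq strain such as XL1-Blue, at 30 °C with glucose to limit expression, and sequence the inserts.
- Cotransform BTH101 with each pair. Include the zip positive control, empty vectors and an unrelated membrane protein, which reveals signal caused by crowding.
- Grow three or four colonies per pair overnight. Spot 2 to 3 µl on LB with 100 µg/ml ampicillin, 50 µg/ml kanamycin, 40 µg/ml X-gal and 0.5 mM IPTG, without glucose.
- Incubate at 30 °C for 24 to 48 hours, since complementation is poorer at 37 °C. Keep wild type on every plate.

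Rank the variants with a liquid β-galactosidase assay, because blue color saturates, and blot any weak ones to check that they are expressed.

If full-length wild type stays white while zip turns blue, try a longer linker or the soluble domain alone. Thylakoid proteins do not always insert properly in E. coli, so substituting an E. coli membrane anchor can also help.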